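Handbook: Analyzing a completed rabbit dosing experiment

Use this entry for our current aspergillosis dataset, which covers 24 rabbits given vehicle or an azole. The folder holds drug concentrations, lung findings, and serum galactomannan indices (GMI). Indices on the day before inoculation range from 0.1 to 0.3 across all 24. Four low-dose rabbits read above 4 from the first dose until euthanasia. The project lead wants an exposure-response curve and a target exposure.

A hasty analysis that discarded the four high profiles as background would remove real poor responses and flatter the drug. Background is a problem when rabbits are already persistently positive before infection, which is why baselines should be read while replacement is possible. Here every rabbit was below 0.5 the day before inoculation. Analyze all 24 as usual.

1. Keep every GMI profile, without subtracting baseline. Positivity that first appears after inoculation is part of the outcome being measured.
2. Plot each animal's time course. Check that controls rise from their low starting values, because the model needs a credible untreated response.
3. Review lung culture and histology for the four high animals, since these provide independent evidence of disease. Note readings near the assay ceiling, where changes can be hidden.
4. Fit a linked pharmacokinetic-pharmacodynamic model. Obtain each rabbit's exposure, final GMI, and area under the GMI curve, because animals given equal doses can have different exposures.
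5. Select the exposure measure from dose-fractionation data. On a single schedule, peak, trough, and total exposure move together, so label the choice provisional if such data are lacking.
6. Fit E = E0 − Emax × X^H/(X50^H + X^H) to both responses. E0 is the response without drug, Emax the largest reduction, X exposure, X50 the half-maximal exposure, and H the steepness. The four high animals help define the poorly suppressed end of the curve.
7. Inspect residuals and parameter intervals, since small groups may define the slope or plateau poorly.
8. Set the target at the exposure matching a licensed drug's effect at human exposures, which ties it to a clinically useful response.
9. Report the baseline range and state that no animals were excluded for baseline positivity, so readers can see why no exclusion refit was needed.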